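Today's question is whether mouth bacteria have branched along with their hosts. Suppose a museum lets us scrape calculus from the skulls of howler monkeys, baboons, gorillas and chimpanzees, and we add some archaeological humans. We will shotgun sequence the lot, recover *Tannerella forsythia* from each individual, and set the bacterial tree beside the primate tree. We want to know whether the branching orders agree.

Most of you would map everything to *T. forsythia*, check coverage and damage, and call SNPs. But other Tannerella species map to that reference, and their DNA ages too. Relatives of *T. serpentiformis* have been mistaken for it in a few howler monkey samples and one human sample. Human calculus across continents also holds a closer species, *Candidatus* Tannerella abscondita. Your tree could therefore compare different species while you read it as the history of one.

So begin by assembling each sample de novo. Cluster the recovered genomes with references from across the genus at 95% average nucleotide identity, and build a phylogeny. Clusters should match clades and should not follow completeness or contamination. Distrust any cluster made of one poor genome.

Next, test every skull, even those too shallow to assemble, since recovering one species doesn't exclude another. Map to *T. forsythia* alone, then competitively, with *Ca.* T. abscondita and *T. serpentiformis*-group genomes in the same index. Compare where reads land and their mismatch rates, leaving out damage.

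If a substantial share moves and mismatches fall, choose references from a collection that includes oral metagenome-assembled genomes. Map against all the species clusters together, flag mixtures, and make one SNP alignment per species.

If a host's bacterium seems to lack a gene, map short reads to that gene, remembering that hits may come from a second species. Assembly can miss repetitive genes and KLIKK proteases such as forsylisin. Check GC content too, because losing AT-rich fragments affects both assembly and mapping.

Is this certain to put the reads where they belong? No. We don't yet know how much misassignment it removes, so look again at the mismatches left afterwards.

Keep the original reference where nearly all reads stay with few mismatches. Everywhere else, separate the species before you bring out the primate tree.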